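# Comparing protein variants on liposomes

## Direct coupling can silence a working variant

EDC/sulfo-NHS coupling to anionic liposomes can erase the ACE2-binding signal of a functional SARS-CoV-2 receptor-binding domain (RBD). Identical lysines are no protection: BA.5 loses its signal while BA.2, three substitutions away, still binds. BA.2 and BQ1.1 also give less signal than Alpha or Delta.

Direct coupling causes the BA.5 loss, since the same protein binds when attached through biotin. Polyclonal antibodies capture directly coupled BA.5 liposomes only weakly, even at fivefold protein input. Less protein might attach, it might face the wrong way, or it might unfold or aggregate during coupling. Which explanation applies is not established.

## Check the uncoupled protein

Test the silent variant and a working one, uncoupled, in a dilution-series receptor ELISA, detecting a shared tag and including blocker-only wells. If both bind, suspect coupling and switch attachment. If the silent variant still fails, check folding, aggregation and a fresh preparation before concluding that binding is lost. If you cannot test, default to Avi-tags.

## Attach every variant through an Avi-tag

1. Give all variants the same C-terminal Avi-tag. For Alpha, an N-terminal cysteine tag gives less signal.
2. Biotinylate 30 nmol protein at 100 µM in PBS with 7.5 µg BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove free biotin with three buffer exchanges.
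3. Confirm labeling by SDS-PAGE shift, adding threefold excess neutravidin after heating and cooling the sample.
4. Load each variant equally onto portions of one streptavidin- or neutravidin-liposome batch. Binding signal has an optimum, so titrate around 100 ng/mL RBD (about 4 nM) with 1 µM total lipid. For antibody-inhibition assays, 25 ng/mL trades signal for sensitivity.
5. Include blocker-only wells for every variant. BA.2 sticks to BSA, which blocking with skim milk avoids.

If you cannot retag, use limited NHS-biotin, which restores some BA.5 binding despite labeling randomly. Start with two to five equivalents for two hours at 22 °C and adjust for your variants. Expect much weaker signals than with an Avi-tag. Using 100 equivalents abolishes binding.

## When to keep direct coupling

This failure is known for RBD on one anionic liposome formulation. Whether it extends to other proteins, beads or sensor chips is not established. Direct coupling works well for Alpha and Delta RBD, and for Alpha the Avi-tag at best matches it.

Keep direct coupling for a single protein whose conjugate you have validated. To compare variants, attach them all through the same Avi-tag.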